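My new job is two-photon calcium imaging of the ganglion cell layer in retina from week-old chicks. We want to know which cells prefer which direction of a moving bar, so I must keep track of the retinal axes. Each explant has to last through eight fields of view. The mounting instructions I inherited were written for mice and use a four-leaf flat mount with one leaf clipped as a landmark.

A microscope replaces the electrodes here, but the tissue is just as vulnerable. That four-leaf mount is full of slits and corners, and in chick these invite spreading depression. The wave could cover my explant within minutes, flooding the cells with calcium and then suppressing their responses to the bar. Imaging far from the edge would not protect me.

So I will make one small oval. Working under infrared in oxygenated, high-magnesium Ringer, I will flatten a dorsal slab and note every place that folds. From the part that never did, I will cut about 2–3 mm and round off all the corners before lifting it. If that leaves room for only five fields, I will accept five. After spooning it into the chamber, I will trim the forceps marks away along a curve. For the axes, I will update a drawing at each move.

The case for rounding is observational and comes from array work. I will therefore repeat a flash between fields and watch for a bright band sweeping through the image.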